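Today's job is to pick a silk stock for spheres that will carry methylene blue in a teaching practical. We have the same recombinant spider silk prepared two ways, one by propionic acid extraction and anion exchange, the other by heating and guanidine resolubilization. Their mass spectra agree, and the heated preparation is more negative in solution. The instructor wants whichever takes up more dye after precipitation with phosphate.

Methylene blue is cationic, which makes the heated stock tempting. However, the dye meets an assembled particle, whose exposed residues may differ from those of the dissolved protein. Acid-extracted silk without a guanidine step can start out less negative and finish as porous spheres with about double the negative zeta potential. For doxorubicin, that can mean around 70% more loading. Support is limited to one silk, so I must check our dye directly.

I will match protein concentrations, mix each stock 1:10 with 2 M potassium phosphate at pH 8, and read the washed spheres' zeta potential in 10 mM NaCl. Next, 1 mg of each goes into 1 ml of 25 µg/ml dye overnight, with net-neutral rhodamine B in parallel tubes. Uptake is (starting concentration − supernatant concentration) × volume / sphere mass. An advantage for methylene blue alone would point toward charge.

If the acid stock wins, I will leave it untreated. Precipitation followed by guanidine thiocyanate should erase its larger size and porous surface, and I cannot assume that the extra uptake would survive.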